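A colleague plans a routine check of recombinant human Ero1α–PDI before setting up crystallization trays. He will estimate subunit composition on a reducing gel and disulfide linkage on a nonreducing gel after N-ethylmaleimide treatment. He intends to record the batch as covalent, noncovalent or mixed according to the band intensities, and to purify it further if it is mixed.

His PDI retains Cys400, the a′ resolving cysteine, which is responsible for most of the unlinked protein on such gels. Expect only around a sixth of a 1:1 complex to run linked, compared with about nine tenths for C400A. Free bands therefore do not establish that the folded sample is mixed. He should record wild-type linkage as the minimum bonded share, alongside the subunit ratio and an identically treated C400A sample, treating neither as the true share. If the batch is pure and equimolar, he should set up the trays.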